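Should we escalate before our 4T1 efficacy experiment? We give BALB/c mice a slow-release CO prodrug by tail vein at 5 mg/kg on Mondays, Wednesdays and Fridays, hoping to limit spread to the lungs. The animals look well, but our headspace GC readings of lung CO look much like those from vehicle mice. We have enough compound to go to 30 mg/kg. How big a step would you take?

I wouldn't escalate on that evidence. Lungs naturally contain enough CO that an effective dose can disappear into the normal spread of readings. Keep 5 mg/kg as a candidate and let the metastases decide.

Test it alongside a higher dose for two to four weeks, giving each a control group that receives matching CO-depleted compound. From weekly imaging, estimate the treated-minus-control slope of log signal, accounting for repeated measurements. Decide in advance how much slowing matters, then take the lowest tolerated dose that achieves it with its 95% interval entirely below zero.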